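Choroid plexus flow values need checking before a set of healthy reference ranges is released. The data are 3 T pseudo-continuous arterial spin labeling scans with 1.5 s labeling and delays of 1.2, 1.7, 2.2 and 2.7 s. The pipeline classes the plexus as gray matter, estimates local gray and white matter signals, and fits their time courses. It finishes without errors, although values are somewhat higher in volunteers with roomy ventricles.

The pipeline fits only two tissues, yet the plexus is bathed in cerebrospinal fluid, which carries label at these timings. Misassigning that label adds roughly 30% to plexus signal and 10% to cortex. Make the fluid fraction a standard third regressor, repeat the 5×5 least-squares fit at each delay, and recompute flow from the gray matter coefficients. Human validation is lacking, so confirm that reductions cluster around ventricles and sulci. Leave the new coefficient out of your reference ranges, since arterial contamination prevents it from measuring water exchange.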